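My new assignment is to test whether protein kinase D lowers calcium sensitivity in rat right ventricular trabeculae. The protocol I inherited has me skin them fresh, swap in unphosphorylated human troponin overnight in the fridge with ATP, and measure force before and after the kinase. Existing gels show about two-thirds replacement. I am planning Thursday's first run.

I cannot assume that the troponin stays unphosphorylated. Retained kinases probably work overnight, leaving roughly one phosphate per troponin I and potentially hiding my effect. Any earlier dephosphorylation could be undone, so it must come last.

After exchange, I will wash away ATP and EGTA, then give 3,000 units/mL lambda phosphatase with 1 mM MnCl₂ for an hour at room temperature. Three ten-minute relaxing washes follow, and then the baseline immediately. The evidence is slim, so I will confirm less than 0.1 mol Pi/mol by Phos-tag blot.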